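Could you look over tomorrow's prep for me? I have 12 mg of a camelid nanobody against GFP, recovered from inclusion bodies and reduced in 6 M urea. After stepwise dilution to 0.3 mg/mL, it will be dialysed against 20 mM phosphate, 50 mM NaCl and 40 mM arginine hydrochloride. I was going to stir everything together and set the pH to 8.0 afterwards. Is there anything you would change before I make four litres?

Go ahead, and set the pH once the buffer is cold. I would advise differently if you were using arginine free base. That carries dilute phosphate to about pH 10–10.5, which can be part of what keeps a refolding protein soluble, so you would compare uncorrected and titrated portions first. Your hydrochloride salt causes no such climb, and adjusting to 8.0 therefore takes no benefit away. Dialyse as planned with one buffer change, spin out any precipitate, and judge the prep by how much GFP-binding activity you recover.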